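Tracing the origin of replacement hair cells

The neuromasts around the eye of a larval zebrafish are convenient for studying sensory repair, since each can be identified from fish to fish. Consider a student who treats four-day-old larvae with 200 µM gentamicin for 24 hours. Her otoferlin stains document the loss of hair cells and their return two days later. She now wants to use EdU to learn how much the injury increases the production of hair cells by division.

She should time the label from the onset of injury. Proliferation peaks some 12 to 21 hours after acute damage, which would place it inside her treatment. EdU introduced afterward misses precursors that have already completed S phase, and a severalfold response can become indistinguishable from normal growth.

She therefore includes 500 µM EdU throughout the gentamicin exposure and gives control siblings EdU alone. At washout she fixes part of each group. The rest spend 48 hours in plain medium before being stained for EdU, otoferlin and nuclei. She counts double-positive cells in confocal stacks of matched neuromasts and averages per larva, expecting a few per neuromast even in controls.

The final hair cell count minus the group's washout mean provides a separate estimate of regeneration. Regrowth without extra labeling should cast doubt first on the pulse timing.

The evidence that late labeling fails is limited and qualitative, and it does not establish that division ends at washout. Pulses given during treatment, afterward and across both periods let her check.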